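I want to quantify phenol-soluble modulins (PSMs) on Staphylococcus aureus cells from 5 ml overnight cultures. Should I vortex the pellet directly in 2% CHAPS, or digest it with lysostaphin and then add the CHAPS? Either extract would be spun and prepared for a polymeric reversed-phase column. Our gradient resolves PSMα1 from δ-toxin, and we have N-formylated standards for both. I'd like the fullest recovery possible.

Best answer: Coelution is the usual worry with these peptides, but your gradient already separates the troublesome pair.

I'd think more about adding a treatment just before a step that throws material away. Anything that changes what the target clings to can change which side of that separation it ends up on, so a sensible-looking choice may cost you yield. Water chemists meet this when collecting organically bound metals on sorbent cartridges. Keeping river water at its natural pH protects the complexes, but leaves most of them charged, so they run through to waste.

Your separation is the spin. Digestion releases proteins and lipids, and PSMs, being amphipathic, may stick to these and sediment with them. You would have an extract rich in protein, assume that extraction had gone well, and underestimate the peptide.

The sticking is only a hypothesis, but lysostaphin followed by CHAPS does recover less PSM than CHAPS on intact cells. That rests on one strain, so the size of your loss could differ.

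Take your first option. Alternatively, use 6 M guanidine hydrochloride, which also recovers well and does little damage to the column. Vortex each pellet in 300 µl for 10 minutes, spin at about 20,000g for 5 minutes, and work up the supernatant. Keep one lysate as a breakage control for SDS-PAGE, where an equal cell equivalent of wash should show fewer bands. Report the wash as extractable surface PSM, and don't label a cleared lysate "total".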